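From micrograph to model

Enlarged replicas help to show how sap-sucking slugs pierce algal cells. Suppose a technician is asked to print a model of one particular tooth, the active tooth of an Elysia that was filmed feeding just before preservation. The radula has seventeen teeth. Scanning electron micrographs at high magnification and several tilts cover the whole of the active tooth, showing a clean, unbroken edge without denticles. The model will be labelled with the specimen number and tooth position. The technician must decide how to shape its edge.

The edge should be modelled as smooth, just as it appears. How widely one must sample depends on what the observation is meant to represent.

Trouble arises when a single tooth is used to characterise an entire radula or species. In Elysia, teeth of the same individual can differ, and denticles may be present far down the descending limb although the working tooth lacks them. A taxonomic description of smooth teeth therefore requires both limbs to be examined tooth by tooth.

Here the replica represents only the tooth that was photographed. No inference is being made about the other sixteen, and their condition cannot alter its shape. Its edge has also been seen in full, at suitable resolution and from several angles, so there is no reason to suspect concealed denticles.

The technician can proceed directly by tracing the outlines, taking dimensions from the calibrated views, and enlarging all axes by the same factor. The finished print is checked against the micrographs, and the enlargement is added to the planned label.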